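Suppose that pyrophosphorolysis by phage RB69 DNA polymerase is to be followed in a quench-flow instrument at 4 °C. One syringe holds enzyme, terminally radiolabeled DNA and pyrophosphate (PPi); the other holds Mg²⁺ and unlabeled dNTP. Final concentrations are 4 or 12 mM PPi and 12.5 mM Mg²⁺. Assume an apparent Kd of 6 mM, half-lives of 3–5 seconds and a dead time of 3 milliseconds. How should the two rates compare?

Missing the start of the reaction is no danger, as the dead time is a thousandth of a half-life.

Notice instead that the mixture is created beyond its solubility and used at once. When two processes compete, an equilibrium constant cannot say which finishes first. Nor must a shortage that slows a fast step appreciably slow the whole sequence.

Here nucleotide removal competes with Mg-PPi precipitation, while PPi also ties up catalytic metal. Assuming that both take their full toll would predict a decline at 12 mM, and could lead us to cancel a useful measurement.

Although the solubility is roughly 5 mM, fresh Mg-PPi takes about 30 seconds to precipitate. T7 polymerase also remains hyperbolic at these concentrations, probably because slow nucleotide release masks slower chemistry. If RB69 behaves similarly, the ratio is (12/18)/(4/10), a rise of about 1.7-fold. Test this expectation by confirming that PPi does not bind without metal, timing turbidity, and collecting single exponentials within 20 seconds. Leave the rates unscaled by metal occupancy, and if the early rate falls at 12 mM, repeat with more Mg²⁺.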